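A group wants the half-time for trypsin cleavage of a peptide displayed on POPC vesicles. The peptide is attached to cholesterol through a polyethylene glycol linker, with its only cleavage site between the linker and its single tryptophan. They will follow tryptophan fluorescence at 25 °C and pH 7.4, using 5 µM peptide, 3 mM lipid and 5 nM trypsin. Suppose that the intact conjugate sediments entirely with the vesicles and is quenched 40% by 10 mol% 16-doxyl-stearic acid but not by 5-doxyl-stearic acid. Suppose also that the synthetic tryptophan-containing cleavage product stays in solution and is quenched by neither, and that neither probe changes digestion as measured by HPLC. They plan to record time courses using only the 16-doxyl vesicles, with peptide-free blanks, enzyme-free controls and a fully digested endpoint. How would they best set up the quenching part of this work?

A quenching assay can time cleavage only if the tryptophan changes its exposure to the quencher when the bond is cut. Here the single site lies between anchor and tryptophan, so every cut releases the fluorophore. The intact conjugate sediments entirely, which excludes an appreciable free pool being digested without a signal. The product stays in solution and is unquenched, so lingering on the membrane should not hide completed cuts. Relief of 40% quenching alone would raise fluorescence about 1.7-fold, which is ample.

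Does the lack of quenching by 5-doxyl-stearic acid matter? A tryptophan on a hydrophilic tether might be expected near the surface, within reach of the shallower probe, and the pattern would deserve investigation if insertion depth were the claim. A half-time needs only a reproducible difference between substrate and product. The 16-doxyl probe supplies one, whereas a 5-doxyl series would have no quenching to relieve.

At 10 mol%, a fatty acid could alter surface charge or packing and hence access by trypsin, but HPLC shows that digestion is unchanged. Scattering from 3 mM lipid is addressed by the peptide-free blanks, and bleaching or drift by the enzyme-free controls. Trypsin has tryptophans of its own, but at one thousandth of the peptide concentration its contribution is small and constant. Leaving the membrane may also change the peptide's intrinsic brightness, yet that change scales with the amount cleaved and is included in the endpoint.

Any conjugate facing the vesicle interior would escape the enzyme. It would add the same fluorescence at the start and after exhaustive digestion of intact vesicles, reducing the amplitude without shifting the half-time of the displayed peptide.

The quenching design can be accepted with good confidence. The group should use the 16-doxyl vesicles alone, with the blanks and controls already planned, and read the time at which corrected fluorescence is halfway from its initial value to the digested endpoint. That is the half-time at the stated enzyme and substrate concentrations.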